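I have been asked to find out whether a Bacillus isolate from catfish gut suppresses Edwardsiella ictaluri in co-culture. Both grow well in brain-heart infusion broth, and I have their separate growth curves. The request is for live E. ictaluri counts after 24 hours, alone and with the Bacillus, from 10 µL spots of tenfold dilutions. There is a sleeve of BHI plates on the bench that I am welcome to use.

I should pour my own plates. E. ictaluri can grow as patches on plain BHI, probably because peroxide stops isolated cells. Worse, a catalase-positive Bacillus could rescue its neighbours, raising only the co-culture counts and hiding suppression.

I will cool autoclaved agar to 45–50 °C and add fresh, filter-sterilized bovine liver catalase to 100 U/mL, which is 50 mg per litre for a 2,000 U/mg powder. The plates will stay cold and dark.

Since this fix comes from one strain, I will first spot a pure dilution series with and without it, looking for separate colonies and tenfold steps. I will also plate the Bacillus alone. If it spreads or looks similar, I need selective agar containing catalase, with recovery checked against nonselective catalase agar. Plain BHI would be an unreliable reference.

Then three cultures per condition go onto one batch at 30 °C. I will check overnight and at 48 hours, using stable counts of separate colonies. CFU/mL is the mean count times the dilution factor, divided by 0.01.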